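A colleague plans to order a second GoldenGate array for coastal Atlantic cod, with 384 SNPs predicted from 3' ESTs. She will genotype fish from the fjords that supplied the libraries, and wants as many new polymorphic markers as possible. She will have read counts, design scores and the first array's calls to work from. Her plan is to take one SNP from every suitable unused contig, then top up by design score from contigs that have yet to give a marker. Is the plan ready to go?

The top-up needs changing, because it pools two kinds of contig with different prospects. Where the first assay failed, another SNP on the contig gives a polymorphic marker about half the time. That is much the same as on an unused contig, despite slightly more assay failures. Where the first assay worked but was monomorphic, another SNP gives a marker only about a third of the time. Sorting the pool by design score alone throws that information away.

She should build the order as follows.

1. Keep candidates with at least four reads and a minor allele frequency above 25%.
2. Use the earlier calls to label their contigs as untried, failed or monomorphic.
3. Fill the array from untried and failed contigs with equal priority, picking a different SNP on each failed one.
4. Admit monomorphic contigs only for genes she needs or slots still empty.
5. Estimate the yield as half the assays from step 3 plus a third of those from step 4. Count any candidates hand-picked by annotation separately, at nearer four assays per marker.

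Suppose unused contigs fill 204 slots. The other 180 should bring about 90 markers if drawn from failed contigs, against about 60 from monomorphic ones, for the same price.

The reason for the difference is unsettled. Failure may be confined to one oligo site, while misleading reads may support several predictions along a contig. Monomorphic contigs could also just be shallow, with weak support for every candidate. The average ranking is the same under either account.

The evidence is limited to one cod array, in discovery populations and their neighbours, but her platform, SNP source and fish all fit that scope. She should move the failed contigs up beside the unused ones, put the monomorphic ones at the bottom, and then place the order.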